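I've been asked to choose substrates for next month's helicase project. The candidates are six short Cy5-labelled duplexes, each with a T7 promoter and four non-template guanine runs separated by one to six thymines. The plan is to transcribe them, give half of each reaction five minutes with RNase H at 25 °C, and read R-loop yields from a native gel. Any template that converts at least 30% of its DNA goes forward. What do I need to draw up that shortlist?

A cutoff needs accurate yields, so I have to settle what counts. My instinct is to score whatever RNase H removes. But these displaced strands can fold into G-quadruplexes (G4s), which gives two R-loop bands. The slower, with a DNA:RNA hybrid G4, disappears in this mild digest. The faster, with a G4 made only of DNA, partly stays, and more stays as the thymine loops shorten. If a template really gave 40% and half survived, I'd write down 20% and wrongly reject it.

So I need to identify the bands without relying on the enzyme. I'll run one transcription with GTP replaced by 1 mM ITP plus 4 mM GMP, which prevents both bands, and another with 1 mM 7-deaza-GTP plus 4 mM GMP, which suppresses just the slower. I also need a G4-only marker, so I'll cool untranscribed DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. That runs well below the R-loops. Anything level with it, or still present with ITP, stays out of my R-loop count.

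Just before loading, I'll quench with about 0.08% SDS plus 10 mM EDTA, since EDTA alone strands some of the faster species in extra upper bands. I'll scan by exciting Cy5 directly.

Labs get different results on resistance, and longer, warmer digestion can clear these R-loops, so our enzyme needs checking. Separate aliquots will get 2.5 U per 20 µL for 5 minutes at 25 °C and for 15 to 30 minutes at 37 °C, beside no-enzyme samples and the marker. Scoring by loss is acceptable only for a digest that empties both bands.

Otherwise, I'll take each undigested lane, calculate 100 × (faster band + slower band) / total lane DNA signal, and shortlist every template that reaches 30% on that figure.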